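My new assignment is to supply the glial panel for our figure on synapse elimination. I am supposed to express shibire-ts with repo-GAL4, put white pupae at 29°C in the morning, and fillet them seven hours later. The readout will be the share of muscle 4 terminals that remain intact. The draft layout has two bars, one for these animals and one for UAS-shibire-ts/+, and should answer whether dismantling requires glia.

Those bars differ in the driver as well as in shibire expression, and this driver matters. With repo-GAL4/+ alone, half or more of the terminals are still there at 7 h and 29°C. UAS-only animals dismantle nearly normally. I could end up labeling a mostly driver-derived gap as a requirement for glia.

So I need three bars, all from the first batch. I will cross each parental stock to the same background strain while I make the experimental cross, keep the vials at 18°C until the shift, and score several pupae apiece under coded names.

I will read the controls first. If they are alike and low, I proceed. If both are high, I question my staging and scoring. If the driver is clearly higher, only arrest beyond it counts for shibire.

Could the driver pupae just be slow? That is untested, and these bars will not tell me. If I am squeezed against 100%, I will score through head eversion, noting gas bubbles too, to see whether matching stages closes the gap between controls.

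The driver-only cross goes on today's list.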